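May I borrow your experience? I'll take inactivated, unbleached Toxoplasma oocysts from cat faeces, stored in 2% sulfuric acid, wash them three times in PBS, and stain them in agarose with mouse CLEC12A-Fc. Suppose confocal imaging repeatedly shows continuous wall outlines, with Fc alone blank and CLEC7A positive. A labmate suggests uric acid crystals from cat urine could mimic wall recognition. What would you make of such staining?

I can see why uric acid comes up, since CLEC12A recognises monosodium urate crystals and cat faeces can pick up urine. Fc alone would not reveal that problem, because the binding would be through the lectin domain. I also wouldn't count on the sulfuric acid to remove it, as uric acid is poorly soluble at low pH.

But I have to ask how much could be there, and what it would look like. Cats convert most of their uric acid to allantoin, so the starting load should be small. Any flotation used to recover the oocysts would separate them from dense crystals, and three neutral PBS washes followed by staining incubations would tend to dissolve the traces left. Surviving crystals should appear as needles, plates or bright specks, both on and away from oocysts. To mimic continuous outlines, they would have to form an even, wash-resistant crystalline coat on oocyst after oocyst. That seems very unlikely to me.

I also wonder about the wall's autofluorescence, which naturally forms a ring. The blank Fc control, imaged at the same settings, deals with that as well as with binding through Fc or the detection reagent. The CLEC7A signal shows that a fusion protein can reach and stain the preparation.

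So I would read this as real binding of mouse CLEC12A to the wall of these oocysts, and I wouldn't hold up the work over urate. The staining doesn't identify the ligand or establish receptor signalling. Since the walls are unbleached, the ligand could be a structural component or material tightly associated with the outer surface, which is the question I would pursue next.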